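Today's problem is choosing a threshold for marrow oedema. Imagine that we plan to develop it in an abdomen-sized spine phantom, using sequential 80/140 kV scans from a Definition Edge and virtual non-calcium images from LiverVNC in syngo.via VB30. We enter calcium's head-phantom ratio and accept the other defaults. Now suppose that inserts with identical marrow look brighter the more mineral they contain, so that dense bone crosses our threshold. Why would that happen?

That brightness is leftover calcium. The default beam-hardening correction makes a size adjustment designed for iodine, and calcium's ratio changes less with size, so it overcorrects. Concentration reads about a fifth low, and your threshold mistakes the remainder for oedema. Smoothing won't help. Switch the correction off, then measure the slope of low-energy against high-energy HU across calcium concentrations, at your size and with your technique. That slope rises with size here, yet falls in split-filter scans. This fix works in phantoms on this system, so enter your slope and reprocess before choosing any threshold.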